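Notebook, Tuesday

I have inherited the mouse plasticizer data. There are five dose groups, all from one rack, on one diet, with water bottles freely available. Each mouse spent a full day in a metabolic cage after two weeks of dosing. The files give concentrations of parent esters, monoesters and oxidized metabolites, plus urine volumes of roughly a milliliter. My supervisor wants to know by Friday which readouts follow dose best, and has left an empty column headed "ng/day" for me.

Before filling that column, I need to see whether mice that passed more urine really had lower concentrations at the same dose. For each analyte I'll log the detected concentrations and matching volumes, remove their group means, and regress concentration on volume. Simple dilution would give −1. Unless the slope is below −0.5, multiplying by volume won't shrink the log-scale scatter.

It is tempting to assume it must help. But these mice lived alike and pooled a whole day's voids, so there may be little dilution left, and every drop stranded on a funnel becomes error in my product. Lipophilic parents may hardly respond to flow anyway. In rats, amounts can fit worse across most of a panel, and polar metabolites may pick up just a few hundredths in R² or slip back. That is thin evidence, and I can't assume those sizes for mice.

I'll also check whether dosing shifted volume, then compare both dose fits on the same mice, bootstrapping within groups. Concentration stays unless amount wins convincingly. If the fits remain middling, I'll look at high-dose flattening, metabolism and assay recovery.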